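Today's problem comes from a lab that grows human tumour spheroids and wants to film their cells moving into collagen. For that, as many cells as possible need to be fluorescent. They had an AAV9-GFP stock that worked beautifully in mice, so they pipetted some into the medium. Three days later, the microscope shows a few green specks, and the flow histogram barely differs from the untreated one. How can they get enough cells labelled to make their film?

A green cell is the end of a chain of events. A particle has to reach the cell, bind, enter and deliver its genome to the nucleus. With a ball of tissue, everyone suspects the first link and grows smaller balls. But the later links depend on the capsid, and success in mice tells you little about a dish.

Human kidney cultures make this clear. Even in flat sheets, where every cell is exposed, expect AAV9 to label hardly any, AAV2 a small minority and AAV6 the great majority. AAV6 is the first choice there and in kidney organoids. It is promising in tumour spheroids too, but the evidence is thin, so our lab must screen.

Here is how. First, and above all, put AAV6 in the panel, beside AAV2 and the existing AAV9. Use one reporter cassette throughout, and leave some spheroids untreated.

Second, dissociate a few spare spheroids and count their cells. Multiply cells per spheroid by 100,000 vector genomes, then divide by the titre in genomes per millilitre. That gives millilitres of stock. Ten thousand cells and a titre of 10^12 call for one microlitre.

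Third, add it to the medium, with each spheroid floating intact in its own low-adhesion well.

Fourth, at 72 hours, take pictures, dissociate, and measure the green percentage of live single cells, setting your gate on the untreated sample.

Fifth, section some reserved spheroids, because a glowing shell can conceal a dark centre. If there are several cell types, stain for each.

Finally, repeat with the construct you will actually film, and lower the dose as far as adequate coverage allows, checking viability and injury markers. Should you later use a complex cargo, follow its function for weeks, since GFP will flatter it.

Only once the capsid is settled should you worry about spheroid size or waiting longer.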